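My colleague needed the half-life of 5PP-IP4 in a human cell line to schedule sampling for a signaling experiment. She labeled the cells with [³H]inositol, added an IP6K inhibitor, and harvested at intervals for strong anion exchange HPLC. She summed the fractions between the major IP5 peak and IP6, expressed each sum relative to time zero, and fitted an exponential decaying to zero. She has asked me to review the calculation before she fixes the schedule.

The fit is likely to make 5PP-IP4 look too long-lived. Her sum includes an earlier minor peak, I(2,3,4,5,6)P5 or its enantiomer I(1,2,4,5,6)P5, which rises when IP6Ks are lost and may offset the decay. Also, the 5PP-IP4 position itself need not empty, because another species appears to elute there. The measurement is worth saving, since most of that peak can be IP6K-dependent before treatment.

She should add a matched IP6K1/IP6K2 double knockout and show that IP6K3, IP7 and IP8 are undetectable in it. Deleting just one kinase leaves activity. Both genotypes need about five days of parallel labeling in inositol-free medium with dialyzed serum, followed by the time course and extraction in cold 1 M perchloric acid.

Next she should mark both minor peaks with standards. Recombinant IP6K1 yields I(2,3,4,5,6)P5 from labeled IP6 plus ADP, and 5PP-IP4 from labeled I(1,3,4,5,6)P5 plus an ATP-regenerating system. Her fractions must be small enough to integrate each peak alone.

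She should divide counts at the 5PP-IP4 position by lipid counts, then by that experiment's untreated wild-type value. With P(t) as the time course and R as the knockout value, the equation to fit is:

P(t) = R + (1 − R) × exp(−kt).

The half-life is ln(2)/k, provided inhibition is fast and complete, and it should come from at least three experiments. Here 1 − R estimates the IP6K-dependent share, while R represents unidentified material and should not be described as a stable pool of 5PP-IP4.

The model assumes equal contaminant in both genotypes. If the knockout has more, the floor will be too high, so she should compare it with her late time points. She cannot borrow R, as the pattern is established in only one line with one separation method.

Finally, she can support the assignment with a polyacrylamide gel after one hour of 10 mM sodium fluoride, without inhibitor. Probable 5PP-IP4 should build up only in wild type, while the knockout accumulates just 1-IP7, made by PPIP5K.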